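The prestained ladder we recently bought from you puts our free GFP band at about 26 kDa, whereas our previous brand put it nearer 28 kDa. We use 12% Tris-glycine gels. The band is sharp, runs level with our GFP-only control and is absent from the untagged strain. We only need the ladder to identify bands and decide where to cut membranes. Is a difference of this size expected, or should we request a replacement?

Yes, a difference of that size is expected, and you don't need a replacement. Free GFP is about 27 kDa, so both readings are within about 1 kDa of the true value.

Prestained markers carry bound dye that changes how they migrate, and each manufacturer uses its own proteins, dyes and calibration. Their labels are therefore apparent sizes, and brands commonly disagree by 5 to 10%. Your controls are much better evidence of identity: a sharp band that runs with GFP alone and is missing from the untagged strain is free GFP.

Do use the manufacturer's chart for Tris-glycine gels, since the same ladder can have different assigned sizes in Bis-Tris systems. If you have any of the old ladder left, run the two side by side once and keep the image, so you can translate your usual cutting positions.

When cutting, leave at least 5 mm either side of where you expect the band, and avoid cutting along the marker nearest 25 kDa, because GFP will sit almost on it. Loading ladder on both sides of the gel and doing a quick Ponceau stain makes it easier to cut straight. Note the new brand in your records and carry on as usual.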